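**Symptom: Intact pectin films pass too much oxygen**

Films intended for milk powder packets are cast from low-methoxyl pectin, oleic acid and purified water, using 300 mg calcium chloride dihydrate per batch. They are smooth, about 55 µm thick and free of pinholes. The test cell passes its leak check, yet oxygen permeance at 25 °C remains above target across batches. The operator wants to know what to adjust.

**Likely cause.** The chloride salt acidifies the casting liquid. Near pH 3.5, pectin is only half ionized, which probably restricts calcium bridging. Adding more of the same salt will not raise the pH and may crack the film.

**Diagnosis.** Measure the cooled liquid's pH. A value around 3.5 supports this explanation, whereas one near 5 suggests little benefit from the remedy below.

**Remedy.** Use 1.27 g anhydrous calcium propionate per gram of chloride dihydrate, which is 381 mg here. Equimolar calcium acetate is the second choice. Dissolve the salt, introduce it gradually under strong agitation, and mix for 30 minutes at 75 °C. Once cool, the batch should read pH 4.4–5.0. Viscosity may nearly double, so blade-spread it at about 1.2 mm if needed before drying at 40 °C for 18 hours.

**Verification.** The substitution does not help in every laboratory. Run replicate films against equal-calcium chloride controls at service humidity, and multiply each permeance by its film's thickness. Do not count on improved carbon dioxide resistance or a useful water vapor barrier.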